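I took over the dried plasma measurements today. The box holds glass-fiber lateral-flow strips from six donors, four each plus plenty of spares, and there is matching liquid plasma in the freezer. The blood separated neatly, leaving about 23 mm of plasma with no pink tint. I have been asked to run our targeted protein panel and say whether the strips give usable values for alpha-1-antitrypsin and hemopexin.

The natural first move is to cut right against the red cells and collect as much clean plasma as possible. But that initial 5 mm can release almost double the protein per area, so including it could lift my estimates by roughly a fifth. The lack of pink doesn't rule this out, because ordinary plasma proteins follow the gradient too.

I'll drop that band and use one piece running from 5 to 20 mm beyond the cells. A punch would be too sensitive to the mild decline that continues out there. Since support for those distances is slim, I'll first section three spares from each of two donors at 5 mm intervals and look at unscaled yield per area. Then I'll calibrate my window's volume per area against the frozen plasma.

If the entire panel drifts up or down between a donor's replicates, I'll scale each strip by the donor's mean total protein over that strip's total, leaving the raw column intact. Before calling either target usable, I want a coefficient of variation under 20% and a steady strip-to-liquid ratio across donors. A good overall correlation could hide a biased protein.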